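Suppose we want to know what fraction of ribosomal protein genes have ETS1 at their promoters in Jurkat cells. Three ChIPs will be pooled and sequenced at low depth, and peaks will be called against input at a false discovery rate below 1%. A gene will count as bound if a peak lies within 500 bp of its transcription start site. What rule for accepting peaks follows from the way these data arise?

A ChIP-seq peak is a local excess of reads over input, and its false discovery rate comes from a model of background. Any excess that the model doesn't describe can be called significant, whether or not the protein was there.

Now add that ETS1 favors open chromatin. Real sites should then cluster in accessible DNA, while false calls need not. In shallow Jurkat data, about a quarter of significant peaks do lie outside a primary T cell DNase map, and they largely fail ChIP-qPCR. For an enhancer list, we would therefore test score-matched distal peaks inside and outside the map, and filter if only the inside ones passed.

Next, consider where those outside peaks sit. Nearly all are distal, whereas our count admits only peaks within 500 bp of a start site. ETS1 promoter peaks almost all overlap the map already, so filtering would barely move the numerator. That holds whether the distal failures reflect noise or faint binding.

We therefore accept peaks at the ordinary 1% cutoff, and divide the number of ribosomal protein genes with a promoter peak by the number examined.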